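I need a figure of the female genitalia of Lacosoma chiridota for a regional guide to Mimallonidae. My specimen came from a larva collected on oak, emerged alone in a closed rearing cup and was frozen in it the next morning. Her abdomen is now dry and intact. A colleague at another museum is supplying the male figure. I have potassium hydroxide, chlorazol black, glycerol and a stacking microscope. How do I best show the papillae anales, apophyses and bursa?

Getting the maceration right matters most, because the segments must be soft enough to extend fully without tearing. After that, you can clean, extend and photograph in the ordinary order.

A mimallonid female that may have mated calls for photographs before extension, since pouches beside her papillae anales can hold loose setae, apparently from the male, which handling can expel. Yours emerged and died alone in a closed cup. She never met a male, so there are no transferred setae to lose.

1. Photograph the whole moth and her labels. Detach the abdomen and give its vial the same specimen number.
2. Wet the abdomen with ethanol and place it in 10% potassium hydroxide, wearing gloves and eye protection. Leave it overnight at room temperature, or warm it gently and check every few minutes. Stop when the cuticle is pliable and the soft tissue has broken down.
3. Rinse it well in water, move it to dilute ethanol, and brush away the scales and digested tissue.
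4. Extend the terminal segments under the microscope with light rearward strokes, until the papillae anales and both pairs of apophyses show clearly.
5. Open the abdomen along one side and free the genitalia by parting the membrane between segments seven and eight. Go carefully around the ostium, and avoid pulling on the delicate ductus and corpus bursae.
6. Finish cleaning, leaving any membranous sacs on the apophyses attached, since these are part of her anatomy.
7. Dip the preparation briefly in chlorazol black and rinse it. Repeat only if the membranes remain hard to see.
8. Submerge and steady the genitalia, then take ventral and dorsal focus stacks with a scale bar. Add a lateral view if structures overlap.
9. Store the genitalia and abdominal skin in glycerol in a labeled microvial.

The cleaned, extended ventral view will serve as the figure for your guide.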